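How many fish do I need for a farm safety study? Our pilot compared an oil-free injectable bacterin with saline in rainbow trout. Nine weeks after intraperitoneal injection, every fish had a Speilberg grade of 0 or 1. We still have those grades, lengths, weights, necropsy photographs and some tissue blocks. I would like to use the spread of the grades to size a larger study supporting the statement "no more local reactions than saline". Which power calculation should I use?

Settle the endpoints first, because no number of Speilberg grades will support that statement. The scale mainly measures adhesions and admits pigment only at grades 5–6. In trout, even oil-free bacterin can commonly produce pigment without adhesions. Your pilot shows absent or minimal adhesions at week nine. Report that pigmentation, fluid and microscopic lesions were not separately assessed.

Review the photographs and section the blocks, then fill the gaps with a small run of the protocol you will use on the farm:

1. Keep the saline group, since injection alone can cause pigment, and add uninjected fish. Any adjuvant calls for antigen-only and oil-adjuvanted comparators too.
2. Examine fish early and late, around weeks three and ten at 15 °C. Swelling may have come and gone before your necropsy.
3. Check for distension before making a belly incision that avoids the injection site. List fluid and vaccine residue separately.
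4. Above all, supplement Speilberg with one grade for pigment and another for adhesions: 0 is none, 1 single, 2 moderate and 3 extensive. Look in the fat underlying the injection site.
5. Preserve that site and fat, anterior kidney, liver, spleen and heart, including from unremarkable fish. Assess inflammation and necrosis with hematoxylin and eosin. Martius scarlet blue turns fibrin red, and deposits within vessels suggest thrombosis. Judge fibrin, melanomacrophages, Mott cells and liver vacuoles by their timing, location and frequency relative to controls, which can have them too.
6. Analyze each score within each sampling using Kruskal–Wallis and Dunn's tests, and show affected/examined throughout. Check whether fluid explains any high condition factor, calculated as 100 × grams / fork length in centimeters cubed.

Then size the study from the proportions affected and the largest excess over saline you would accept. Use your own estimates, because existing frequencies are rough, vaccine-induced thrombosis is unproven and the welfare cost of small spots is unknown. You may find that only a claim about adhesions is defensible.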